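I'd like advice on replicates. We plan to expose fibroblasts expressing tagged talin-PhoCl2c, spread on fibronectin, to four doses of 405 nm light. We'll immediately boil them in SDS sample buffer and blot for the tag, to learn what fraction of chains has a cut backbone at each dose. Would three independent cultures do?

A light-cleaved insert in a tensioned protein makes me ask whether anything relies on the pieces parting promptly. When it does, a surviving connection can be mistaken for an unimportant one. Talin-PhoCl2c does fail to collapse cells under strong light, for reasons unknown.

Your question, though, concerns the backbone. Boiling in SDS separates cut chains whether or not they had parted in the cell, while uncut chains run at full length. Poor cleavage would simply be your answer.

Three cultures on separate days are a reasonable start. Include all four doses and an unlit dish each time, and keep detection linear. Divide the fragment signal by fragment plus full-length signal, and plot each culture's curve.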